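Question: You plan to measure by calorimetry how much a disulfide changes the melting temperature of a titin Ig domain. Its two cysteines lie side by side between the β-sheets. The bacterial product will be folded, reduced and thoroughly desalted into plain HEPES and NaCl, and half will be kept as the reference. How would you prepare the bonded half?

Model answer: Leftover reductant is the obvious worry, but thorough desalting disposes of it. More important is that the reacting groups are enclosed. A covering that stops an agent from arriving makes a susceptible target seem resistant. Hepatitis E virus wrapped in membrane, for example, escapes antibodies that neutralize it once detergent has bared its capsid.

The β-sheets probably screen these cysteines from oxidant in a comparable way. Such pairs remain largely reduced after days in 0.3% hydrogen peroxide, so that treatment would leave the two halves much alike, and the bond's effect on melting would be underestimated.

The analogy doesn't supply the remedy, which is known from titin itself. I would add 1 mM CuCl₂ together with 0.3% peroxide overnight, comparing 4 °C with room temperature. A short, cold reduction, 20 mM TCEP for 30–60 minutes on ice, then reopens any exposed disulfides while sparing well-buried ones. After size exclusion, I would check intact mass for side-chain damage and confirm conversion by counting free thiols in denatured aliquots of both halves.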